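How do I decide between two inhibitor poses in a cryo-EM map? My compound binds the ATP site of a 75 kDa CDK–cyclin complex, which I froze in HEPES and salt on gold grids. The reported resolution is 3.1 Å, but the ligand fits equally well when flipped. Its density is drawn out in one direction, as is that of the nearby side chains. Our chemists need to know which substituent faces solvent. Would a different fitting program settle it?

No fitting program can recover information you never recorded. When ligand and protein stretch the same way, suspect preferred orientation, which a global resolution figure can hide. Look at your angular distribution. If one view dominates, give the chemists neither pose yet.

Make new grids with 0.4 mg/mL complex, adding inhibitor and 200 µM cryo-EM additive peptide on ice. Use the lysine-rich 21-mer resembling the start of cyclin B1. It can broaden the views enough for maps around 2.3 Å, whereas tilting your present grids would restore coverage only partly and thicken the effective ice.

Its track record is short, so prepare inhibitor-only grids too. Take at least 500 movies of each through 2D classification and 3D refinement, and compare viewing angles and resolution by direction. Commit to a large dataset only when coverage is broad and the density is no longer drawn out.

Then refit both poses. Before assigning any extra blob to your compound, consider whether it could be the peptide, especially near the substrate-binding groove.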